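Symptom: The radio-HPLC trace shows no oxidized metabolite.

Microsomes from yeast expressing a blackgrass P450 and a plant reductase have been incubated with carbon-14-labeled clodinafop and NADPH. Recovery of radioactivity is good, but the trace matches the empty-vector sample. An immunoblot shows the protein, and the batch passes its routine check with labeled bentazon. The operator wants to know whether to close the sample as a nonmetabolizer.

Action: Keep the sample open. Give induced P450 and empty-vector cultures clodinafop for 24 hours, compare their supernatants, and identify extra peaks by LC–MS. Validate either format with an established clodinafop oxidizer, where one is available.

Reason: Microsomes may yield no detectable clodinafop or pinoxaden product from enzymes that make small amounts in cells. Good recovery, visible protein, and bentazon activity cannot exclude this.

Caution: Cells have their own blind spot. They can miss nicosulfuron hydroxylation, so test that herbicide first in NADPH-supplemented microsomes, with CYP81A9 as the reference.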